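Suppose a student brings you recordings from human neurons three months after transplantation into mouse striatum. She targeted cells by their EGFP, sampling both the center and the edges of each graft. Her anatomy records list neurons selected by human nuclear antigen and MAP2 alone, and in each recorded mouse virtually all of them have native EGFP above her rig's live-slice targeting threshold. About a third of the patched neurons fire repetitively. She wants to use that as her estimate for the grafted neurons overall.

Virtually every human neuron was bright enough to patch, and she knows this from cells selected without reference to their color. She also used native fluorescence, in the same animals and at the age of recording.

Why does that matter? Green cells become a misleading sample when a reporter shuts down during differentiation and leaves mature neurons invisible. Recordings can then understate what the graft can do. In her mice there is essentially no invisible population, so the neurons available to her pipette were the ones she wants to describe.

Tell her to go ahead. She should calculate the proportion firing repetitively in each mouse, summarize across mice and give a confidence interval that reflects variation between animals. One sentence in the methods can document the reporter's coverage. She has no reason to hunt for dark neurons or adjust the figure. Within ordinary sampling error, about a third is a sound estimate, and it is unsurprising for human neurons, which take many months to mature.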